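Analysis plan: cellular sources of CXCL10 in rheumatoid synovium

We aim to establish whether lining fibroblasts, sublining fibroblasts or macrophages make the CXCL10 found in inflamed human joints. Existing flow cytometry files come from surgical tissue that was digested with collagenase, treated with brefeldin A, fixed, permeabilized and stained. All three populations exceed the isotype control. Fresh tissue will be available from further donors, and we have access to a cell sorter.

The primary outcome will be internal CXCL10, supported by transcript. The existing files combine protein inside each cell with protein bound to its exterior, which may have come from elsewhere. Brefeldin A leaves that bound material in place, and the isotype cannot expose it because the antibody is recognizing its true target. Unequal binding could change the order of the populations.

Preparation. Brefeldin A will be present throughout digestion and subsequent incubation, for about four hours altogether.

Paired staining. Every suspension will be divided. One portion will receive anti-CXCL10 while cold and intact, and will then be fixed and permeabilized. The other will receive it after permeabilization. Antibody, concentration and cytometer settings will be identical, and each portion will have its own background control.

Calculation. For each population in each donor, the background-subtracted median of the first portion is S, and that of the second is T. We will report T − S as internal signal and S/T as surface fraction, and compare populations on T − S.

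Verification. Fixation changes staining, so these values are approximate. In an additional tube, unlabeled antibody of the same clone will cover surface epitopes before internal staining.

Transcripts and other sources. Internal protein may have been endocytosed, so we will measure CXCL10 mRNA by qPCR in each sorted population. Endothelium and the remaining leukocytes will be examined before any main source is named.

Interpretation. A population will count as a producer when internal protein and mRNA agree. Predominantly surface signal with little mRNA will be reported as probable capture, without excluding some synthesis or identifying a supplier. The older files will be described only as showing positive staining in an assay that cannot separate synthesized from surface-bound protein.

Limits. Evidence for subset-specific capture is confined to CXCL12 in mouse melanoma, and neither the subtraction nor the blocking check is a validated correction. Our own surface fractions will determine whether the concern matters in synovium.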